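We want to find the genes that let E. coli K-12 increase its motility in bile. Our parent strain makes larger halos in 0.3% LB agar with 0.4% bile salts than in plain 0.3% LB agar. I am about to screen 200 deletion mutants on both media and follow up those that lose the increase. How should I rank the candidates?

First establish that the parent has a motility response to lose. Bile salts, even at 0.1%, can leave 0.3% agar softer and easier to cross. Your ranking could otherwise select genes that affect passage through gels, or simply bile tolerance.

Film the parent grown and kept in broth with or without bile. Measure the proportion swimming and path length per second. If either changes, rank mutants by how much of that response they lose, checking growth alongside.

To use plates as a first filter, test your own bile, since the extent of softening is unknown. Pour bile plates at 3.0, 3.5, 4.0 and 4.5 g agar per litre, and choose the recipe in which beads sink as far as in the plain control, at the same temperature and time. Check neighbouring concentrations too, as pores may still differ, and confirm hits by filming.

Pre-exposing strains, washing them and reading bile-free plates early also avoids unequal gels. Do not discard candidates on that basis alone, because a response that needs continued exposure could vanish.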